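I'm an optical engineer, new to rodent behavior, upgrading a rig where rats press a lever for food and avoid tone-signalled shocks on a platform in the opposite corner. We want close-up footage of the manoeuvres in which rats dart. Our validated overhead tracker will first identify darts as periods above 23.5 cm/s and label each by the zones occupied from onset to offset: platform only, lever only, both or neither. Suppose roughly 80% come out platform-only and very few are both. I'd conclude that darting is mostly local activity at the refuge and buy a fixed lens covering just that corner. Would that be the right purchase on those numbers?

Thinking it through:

Since the tracker is validated, I'm not much worried that jitter or the step onto the platform is inventing fast events. Rats may spend a lot of time near the refuge, which would inflate its share of darts, but that alone wouldn't hurt you, because you want the camera where events happen.

The speed threshold bothers me more. Besides detecting a dart, it defines where that dart begins and ends. A rat starting from rest has already moved before it reaches 23.5 cm/s, and it keeps moving after dropping below that speed. Your labels therefore describe only the fastest piece of each manoeuvre.

Imagine a rat springing off the platform, slowing in mid-floor and walking to the lever. That scores as platform-only. So does a rat that turns slowly from the lever, accelerates once outside its zone and rushes onto the platform. To score as both, it must stay above threshold all the way from one zone into the other, although those are just the places where it starts and stops. You could get 80% platform-only and very few both even if most darts belonged to full crossings. Also, unless the zones cover the whole floor, platform-only can include plenty of travel outside that corner.

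Because the task rewards shuttling between food and safety, I think it likely that many of these events are parts of longer trips, though the labels can't tell us how many. Your overhead tracks can. Extend each dart backward and forward to the nearest pauses, and overlay those complete paths with a margin for the rat's body.

I wouldn't buy the corner lens on those numbers. Choose the field of view from the extended paths, and expect that it may need to cover the route from lever to platform.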